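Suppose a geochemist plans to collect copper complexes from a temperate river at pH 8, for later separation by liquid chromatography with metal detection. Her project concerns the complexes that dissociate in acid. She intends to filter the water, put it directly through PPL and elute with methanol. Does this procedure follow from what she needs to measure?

An extract can contain an original complex only if that complex survives loading and is retained. Its signal is therefore proportional to the starting amount times the fraction surviving times the fraction recovered. When overall metal yield from river water is the goal, natural pH falls short, giving about half the copper obtained at pH 2. Here the targets dissociate in acid, so acidifying drives their survival towards zero, and better retention cannot make up for that. She should load at natural pH as planned, with matching blanks.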